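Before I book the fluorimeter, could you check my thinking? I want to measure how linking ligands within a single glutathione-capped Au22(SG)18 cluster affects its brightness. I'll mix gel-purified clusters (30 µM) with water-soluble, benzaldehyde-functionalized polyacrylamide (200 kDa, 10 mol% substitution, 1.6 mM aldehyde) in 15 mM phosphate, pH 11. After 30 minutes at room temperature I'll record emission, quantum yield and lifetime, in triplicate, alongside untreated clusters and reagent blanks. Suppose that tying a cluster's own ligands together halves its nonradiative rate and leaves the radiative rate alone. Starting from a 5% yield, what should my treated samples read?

A 5% yield puts the radiative and nonradiative rates in the ratio 5:95. Halving the latter gives 5/(5 + 47.5), or 9.5%, with intensity and lifetime both rising 1.9-fold. That prediction requires each cluster to be linked internally while remaining separate from the others.

The stoichiometry makes this unlikely. A 200 kDa chain has roughly 2,400 units and therefore about 240 aldehydes, so 1.6 mM aldehyde represents only about 7 µM chains. That is four or five clusters per chain. Each cluster carries 18 amines able to form imines at pH 11, so it can also bridge chains. Any reaction extensive enough to tie a cluster's own ligands together should therefore also produce assemblies containing several clusters.

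Confinement in such assemblies can restrict the gold-thiolate shell and enhance emission. Because this also suppresses nonradiative decay, a matching rise in yield and lifetime cannot distinguish it from internal linking. Neither untreated clusters nor reagent blanks reveal it, and the solution may remain clear.

The treated samples will probably be brighter and longer-lived, but their yield cannot be predicted from the stated assumption. It could exceed 9.5%, and even a reading of 9.5% would not establish an effect within single clusters. A better test uses a small dialdehyde, such as 2,6-pyridinedicarboxaldehyde, with dilute clusters and a monoaldehyde control. Diffusion NMR or size analysis at the same pH should confirm that clusters remain single, and the enhancement should be independent of cluster concentration. Fully linked single clusters should then read about 9.5%.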